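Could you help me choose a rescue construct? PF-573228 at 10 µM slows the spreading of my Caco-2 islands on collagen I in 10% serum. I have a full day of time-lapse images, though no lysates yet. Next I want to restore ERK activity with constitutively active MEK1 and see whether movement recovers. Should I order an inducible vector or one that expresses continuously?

Hold the order until you know whether there is any lost ERK signal to restore. Under your conditions, expect phospho-ERK to exceed control within an hour and perhaps approach double by the next day, even as FAK phosphorylation and movement drop. Active MEK1 would then add to an already raised signal, and a failed rescue would tell you little. Findings vary among labs, with ERK falling or holding steady in some other lines, so check your own cultures.

1. Lyse drug-treated and vehicle-treated islands after 1 hour and after 24 hours, dosing exactly as for imaging.
2. Probe for FAK-pY397, phospho-ERK and both total proteins. Use pY397 to confirm that the drug worked.
3. Divide each treated phospho/total ratio by the vehicle ratio from the same hour, and use two-sided tests.

If ERK phosphorylation stays low, your rescue makes sense. If it changes direction, map the interval of suppression before choosing a vector. If it rises, spend the money on a dose series and an unrelated FAK inhibitor, since lost feedback is an untested explanation and off-target activity remains possible.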